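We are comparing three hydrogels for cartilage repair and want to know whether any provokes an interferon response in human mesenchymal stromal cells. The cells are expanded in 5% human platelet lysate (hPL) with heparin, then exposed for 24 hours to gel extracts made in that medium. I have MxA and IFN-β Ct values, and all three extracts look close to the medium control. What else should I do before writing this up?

Flat ratios arise either when an extract does little or when the control is already active. hPL can stimulate type I interferon signalling, even at 2.5%. Fold change is 1 + S/B for added signal S and baseline B, so quadrupling the baseline would turn a fivefold response into a twofold one. The evidence comes from one glioblastoma line with heparin present, so your cells need their own check.

Grow part of your stock in heparin-free 10% fetal bovine serum (FBS) for two or three passages initially. Compare it with hPL cultures and with FBS plus heparin, all unstimulated, equally dense and sampled at 24 hours. In three independent cultures, measure phospho-STAT1, total STAT1, MxA and IFN-β. Use the FBS control as the single calibrator for 2^(−ΔΔCt), since calibrating each medium to itself conceals any shift.

Once the FBS baseline is low and stable, confirm responses to added interferon and transfected poly(I:C). Then repeat the experiment with extracts and controls prepared in one FBS lot. If both media show equally low baselines and similar responses, your hPL results can stand.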